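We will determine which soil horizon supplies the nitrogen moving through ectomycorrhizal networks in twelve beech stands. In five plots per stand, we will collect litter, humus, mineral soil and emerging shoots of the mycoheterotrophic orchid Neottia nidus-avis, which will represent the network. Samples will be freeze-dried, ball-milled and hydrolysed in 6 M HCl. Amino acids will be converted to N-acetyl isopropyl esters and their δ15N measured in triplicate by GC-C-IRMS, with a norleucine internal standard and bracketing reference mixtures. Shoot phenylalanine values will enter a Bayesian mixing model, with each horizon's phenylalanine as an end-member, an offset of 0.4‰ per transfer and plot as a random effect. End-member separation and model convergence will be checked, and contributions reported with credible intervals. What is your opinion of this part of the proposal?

The analytical steps should give reliable numbers. Phenylalanine survives acid hydrolysis well, the derivatisation adds no nitrogen, and bracketing standards will track instrumental drift. Soil hydrolysates are messier than plant material, but that is a manageable chromatographic problem. Overlapping horizons could defeat the model, although you already plan to check their separation.

My main concern is the 0.4‰ offset. That small value belongs to animal food chains, where consumers cannot make phenylalanine and pass it along with its nitrogen largely untouched. Fungi and plants both synthesise it. Ectomycorrhizal fungi take up ammonium and many organic compounds, pool their nitrogen and build new phenylalanine by transamination. The orchid can do the same with what it receives. Shoot phenylalanine therefore need not descend from soil phenylalanine, which represents only a small part of the available nitrogen anyway.

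The shoot adds another shift. Phenylalanine ammonia-lyase diverts phenylalanine into lignin and other phenolics, preferentially consuming the lighter molecules and leaving the remainder enriched. As a rough estimate, that could add several per mil or more, rivalling the differences between horizons. Beech litter carries its own version of this enrichment, but a tree and a non-photosynthetic orchid have very different phenolic demands, so the effects cannot be assumed to cancel. The model could converge neatly and credit whichever horizon has the heaviest phenylalanine. Neottia also associates mainly with Sebacinaceae, so it samples only part of the network.

I am confident that this design carries a high risk of mistaking metabolism for nitrogen source, and I would make two changes. First, replace the natural-abundance mixing model with 15N labelling of each horizon in separate, well-spaced subplots, comparing uptake against unlabelled plots and the enrichment achieved in each available nitrogen pool. A strong label makes these fractionations negligible. Second, measure that uptake in ectomycorrhizal root tips from across the fungal community, treating Neottia as evidence about its own partners only.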